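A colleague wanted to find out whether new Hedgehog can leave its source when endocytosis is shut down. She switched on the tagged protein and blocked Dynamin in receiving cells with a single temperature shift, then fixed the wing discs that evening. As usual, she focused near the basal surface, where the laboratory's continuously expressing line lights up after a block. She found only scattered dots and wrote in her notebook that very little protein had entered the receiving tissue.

Where Hedgehog collects under an endocytosis block depends on its expression history. Continuous expression gives basal membrane accumulation, possibly from older protein or a larger dose, whereas simultaneous induction gives puncta that favour the apical side. A sparse basal image is therefore expected here and cannot support her conclusion. She should reimage from the lumen to the basal surface in 0.5 µm steps, inspect XZ views, and count particles throughout, using uninduced discs to set thresholds. The apical preference is only qualitative, so her own stacks must establish how much she missed.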